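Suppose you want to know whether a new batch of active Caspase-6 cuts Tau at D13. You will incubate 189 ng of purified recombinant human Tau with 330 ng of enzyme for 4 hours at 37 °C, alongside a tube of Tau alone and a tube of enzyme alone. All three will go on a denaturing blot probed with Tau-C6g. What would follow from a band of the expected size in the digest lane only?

Start from the fact that a signal records antibody binding. Binding implies cleavage only when other sources are excluded. In paraffin brain sections they are not, since Tau-C6g stains even wild-type mice, thought to lack its epitope. Sections therefore need blank epitope-free tissue and successful preadsorption.

These tubes, however, contain at most two purified proteins, and each has its own control lane. A band unique to the mixture must be a reaction product, and Tau-C6g is known to detect that product on denaturing blots. Read the band as D13 cleavage and accept the batch.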